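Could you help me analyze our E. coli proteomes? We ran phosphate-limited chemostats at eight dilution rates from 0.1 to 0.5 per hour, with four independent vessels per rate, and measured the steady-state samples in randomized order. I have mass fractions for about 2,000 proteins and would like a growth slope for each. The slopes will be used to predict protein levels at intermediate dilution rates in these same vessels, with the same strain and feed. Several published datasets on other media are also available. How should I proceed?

Fit your own data with ordinary regression. A single study becomes misleading when its slopes are taken to describe growth dependence in general, since they also reflect that study's conditions and errors. That calls for combining slopes from many datasets. Your predictions, however, concern the same strain, feed and vessels that you measured. The response to phosphate limitation is exactly what you need, and your replicates let you estimate its precision. Averaging in other media would blend it with unrelated regulation.

1. Use dilution rate as the growth rate μ, since the two are equal at steady state.

2. If you want copy fractions, divide each mass fraction by the protein's molecular weight and renormalize within the sample.

3. Keep proteins detected at half or more of the rates. Where zeros occur, compare omitting them with adding a pseudocount near the smallest detected fraction. Flag proteins for which the choice matters.

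4. Fit ln(fraction) = a + kμ for each protein, treating each independent culture as one observation. Report k with its standard error and confidence interval. An interval that spans zero leaves the direction unresolved.

5. Plot residuals against μ and measurement order. Phosphate scavenging proteins may respond nonlinearly, so allow a curve where the replicates consistently depart from a line.

6. Leave out each interior dilution rate in turn, refit, and predict the omitted cultures. This directly tests the use you have in mind. If the errors are too large for your purpose, add cultures on the same feed.

7. For the straight-line fits, predict fractions as exp(a + kμ), with prediction intervals, staying between 0.1 and 0.5 per hour.

Label the results as responses under phosphate limitation in your system, and go ahead and use them.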